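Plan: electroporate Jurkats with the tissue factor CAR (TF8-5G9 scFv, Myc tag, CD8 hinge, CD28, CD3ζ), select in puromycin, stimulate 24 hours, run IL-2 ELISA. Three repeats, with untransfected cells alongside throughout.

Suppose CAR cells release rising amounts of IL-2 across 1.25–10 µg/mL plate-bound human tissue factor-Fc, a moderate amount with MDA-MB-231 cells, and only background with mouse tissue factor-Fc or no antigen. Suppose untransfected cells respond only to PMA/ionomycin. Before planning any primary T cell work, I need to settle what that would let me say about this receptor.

Let's imagine we reach primary T cells and find that this receptor doesn't recognize tissue factor as we thought. Which step could have fooled us?

We might start with the scFv, since linking the variable regions can weaken binding, and a dense coating can compensate through avidity. But a broken binding site would not give dose-dependent IL-2 with human tissue factor and none with mouse. The mouse fusion also carries Fc, and the no-antigen wells argue against tonic signalling as the source. Some affinity loss could go unseen, but it would have to be severe enough to prevent recognition on cells, and the MDA-MB-231 response argues against that.

Next we look at that coculture, because untransfected Jurkats cannot reveal an scFv binding something else on the tumour cells. For this to mislead us, the receptor would need to recognize purified tissue factor, miss the abundant tissue factor on MDA-MB-231, and also recognize a second antigen there. That is unlikely, although a tissue factor knockout line would make the attribution formal.

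Finally, the mouse protein could have coated poorly or misfolded, which would look just like species selectivity. With similar Fc fusions, a near-total failure is unlikely, and TF8-5G9 is an antibody against the human protein, so the negative is what we expect.

We can therefore say that the CAR is functional in Jurkats: it signals dose-dependently in response to human tissue factor, responds to a tissue factor-rich tumour line, and shows no detectable response to mouse tissue factor-Fc or antigen-independent IL-2 release. That justifies moving to primary T cells, where we would test killing and antigen-density thresholds. We should also plan on ordinary mouse models being uninformative about toxicity to normal tissues expressing the target.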